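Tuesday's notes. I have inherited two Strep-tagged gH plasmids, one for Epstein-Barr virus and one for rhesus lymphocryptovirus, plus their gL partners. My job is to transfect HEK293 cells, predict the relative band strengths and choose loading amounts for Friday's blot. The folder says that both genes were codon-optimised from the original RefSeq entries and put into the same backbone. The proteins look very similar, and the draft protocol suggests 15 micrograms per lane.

I should expect a much weaker rhesus band. That reference has a suspected assembly error near residue 614, leaving the frame intact but a cysteine missing and expression badly impaired. Similarity and a shared backbone cannot predict equal yields from unchecked sequences. Before choosing loads, I will compare every residue with the same strain's independent long-read sequence and several homologues, then rebuild the disputed segment accordingly. I have no reliable fold difference, so I will blot old, corrected and Epstein-Barr gH, each coexpressed with gL, as dilutions from equal total protein.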